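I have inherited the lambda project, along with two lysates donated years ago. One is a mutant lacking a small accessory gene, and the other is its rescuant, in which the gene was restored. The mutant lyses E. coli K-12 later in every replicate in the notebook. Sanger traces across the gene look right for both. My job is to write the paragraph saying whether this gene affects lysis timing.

That paragraph would assume these phages match everywhere else, and I have only the labels to support this. Picking a plaque fixes whatever variants its founder carried, passage adds others, and tubes get swapped. A pair can pass the local check while differing by a dozen or more protein-altering mutations. The replicates would faithfully repeat their effects.

So I need to test the shared background.

1. I will sequence both whole genomes from the assayed lysates, adding the parent if I can find it and keeping passage to a minimum.
2. I will align everything to one lambda reference, look for substitutions, indels, large deletions and foreign DNA, and confirm the deletion's endpoints. I will list any unresolved regions.
3. For each variant, I will record its coding effect and its frequency, which is supporting reads divided by total reads at that site. Intermediate values would suggest a mixed lysate.
4. I will compare the two lists. A real rescuant should carry essentially all the mutant's near-fixed variants outside the repair. Many private variants in each would make me doubt the pedigree. Shared ones cannot alone explain the delay, but unshared ones might.
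5. If only the deletion differs, I can attribute the delay to it, allowing for effects on overlapping or neighbouring genes. A sequenced, matching parent would also serve.
6. Otherwise, I will remake the pair from one clone and resequence, or test whether independent mutants lyse late while several intact strains do not. A suspect variant also found in a normally lysing strain is unlikely to be the sole cause.

I have no good estimate of how often pairs mismatch, and many stray mutations do nothing detectable, so finding some would weaken the claim without disproving it. Today's draft will give the measured delay and say that only the target was verified and other mutations have not been excluded.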